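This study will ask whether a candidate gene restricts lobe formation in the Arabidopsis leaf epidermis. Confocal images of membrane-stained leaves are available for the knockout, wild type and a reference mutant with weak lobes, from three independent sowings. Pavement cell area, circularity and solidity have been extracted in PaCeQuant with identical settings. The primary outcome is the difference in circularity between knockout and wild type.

We will verify any null result against semi-manual outlines of independently selected cells. Segmentation may omit large, highly lobed cells, hiding increased lobing even while the reference mutant separates clearly. Because this bias is poorly characterized, we will assess it locally. A blinded analyst will outline every complete, in-focus cell touching each field's diagonal and record whether PaCeQuant detected it. Genotype differences will be estimated by both methods, with plants as replicates. Semi-manual values will take precedence if detection varies with shape or the estimates diverge. Concluding that lobing is unchanged will require their confidence interval to exclude a meaningful difference.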